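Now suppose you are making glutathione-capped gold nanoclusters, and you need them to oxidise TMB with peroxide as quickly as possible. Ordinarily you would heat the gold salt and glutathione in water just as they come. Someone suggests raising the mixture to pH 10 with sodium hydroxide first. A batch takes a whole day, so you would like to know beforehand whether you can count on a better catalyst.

Yes, for this ligand and this substrate, you can. Leave out the base and your clusters grow at about pH 2, ending up with roughly a thirtieth of the activity they could have had. You won't see that in their mass or ligand content. We don't yet know why base helps, but the benefit doesn't depend on the explanation.

Just remember that you choose a pH twice, once for growth and once for measurement, and even the better clusters lose activity in a neutral assay. So adjust to pH 10 before you heat, and run your TMB reaction at around pH 3.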